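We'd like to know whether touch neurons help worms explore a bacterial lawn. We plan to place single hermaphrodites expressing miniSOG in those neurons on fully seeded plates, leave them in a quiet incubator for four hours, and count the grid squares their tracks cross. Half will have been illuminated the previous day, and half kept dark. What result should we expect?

Your prediction hinges on the untreated half being normal, although they share everything with the treated half except the trigger. If the shared preparation has a similar effect, the groups converge. In studies of detachment, a nature video meant merely to pass the time can itself leave viewers detached, making the real induction seem weaker.

Touch neurons promote crawling on food, so ablation should plausibly reduce coverage. But if your dark worms already move less, like those affected viewers, the counts may match and suggest that exploration doesn't need these cells.

That can happen with speed: miniSOG in touch neurons sometimes impairs crawling with no light at all. The cause is unknown, labs' findings conflict, and an effect on coverage is only my suspicion. Add lit and dark noncarriers of matching background, plus a mec-4 mutant, all as undisturbed hermaphrodites on food. Trust a null only if the mutant covers less ground while both carrier groups cover as much as the noncarriers.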